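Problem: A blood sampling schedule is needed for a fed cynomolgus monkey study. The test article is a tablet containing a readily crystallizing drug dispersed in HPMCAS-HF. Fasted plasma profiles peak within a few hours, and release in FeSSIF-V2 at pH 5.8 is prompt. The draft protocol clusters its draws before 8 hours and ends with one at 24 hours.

Likely fault: This schedule could miss the peak. Fed monkeys reportedly have an intestinal pH of about 5–6. HPMCAS-HF can release well at 5.8 yet barely dissolve at 5.0–5.5, leaving the drug to crystallize in wet polymer.

Check: Before fixing the times, adjust otherwise identical FeSSIF-V2 to pH 5.0, 5.5, 5.8 and 6.0. Measure crystalline solubility, Cs, in each. Run tablets in triplicate for five hours at 75 rpm, loading at least twice Cs, alongside a crystalline control. Divide dissolved concentration by Cs, and inspect the residue by powder X-ray diffraction.

Interpretation: Ratios near or below 1 at pH 5.0–5.5, with a control unaffected by pH, warn of lower exposure and a much later peak. Crystals strengthen the warning. The peak could fall in the draft's overnight gap, distorting both Cmax and AUC.

Remedy: Add draws at, for example, 12, 16 and 20 hours, and continue to 48. The evidence behind this warning is narrow, so verify it by dosing both formulations in a fed/fasted crossover.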